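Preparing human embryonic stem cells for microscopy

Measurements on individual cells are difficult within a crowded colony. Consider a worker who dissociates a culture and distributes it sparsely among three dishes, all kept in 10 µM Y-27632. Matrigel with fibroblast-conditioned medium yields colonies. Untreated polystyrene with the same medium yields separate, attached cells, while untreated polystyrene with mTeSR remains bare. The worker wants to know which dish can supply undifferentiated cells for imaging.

The second dish is the best candidate, although its uncoated surface and lack of colonies might suggest otherwise. Y-27632 blocks ROCK, relaxing the myosin II activity that maintains junctions. Surface and medium then determine the arrangement. Matrigel preserves colonies at this concentration, whereas bare plastic supports scattered self-renewal in conditioned medium, which probably supplies attachment factors missing from mTeSR.

To reproduce the culture, dissociate with trypsin-EDTA and plate about 10,000 cells/cm² on untreated polystyrene in conditioned medium. Maintain 10 µM inhibitor, image on days 2–3 and subculture every 3–4 days.

Measure contact as the proportion of Oct3/4-positive cells bearing linear E-cadherin along a shared border. Examine about 50–100 cells in at least five areas, in three independent experiments, alongside colony controls. Establish pluripotency through Nanog expression and three-germ-layer differentiation, and confirm that colonies re-form on Matrigel without inhibitor.

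These checks matter because the evidence derives from one laboratory. Agitation, dense seeding, brief dosing and ultra-low-attachment coatings may give different outcomes.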